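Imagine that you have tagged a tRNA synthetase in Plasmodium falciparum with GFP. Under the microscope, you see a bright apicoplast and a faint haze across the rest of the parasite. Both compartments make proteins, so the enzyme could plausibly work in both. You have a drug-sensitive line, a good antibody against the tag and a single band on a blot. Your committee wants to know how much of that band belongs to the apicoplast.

You can drain the cytosol and measure what stays. KAE609 makes cholesterol build up in the parasite plasma membrane, which saponin can then perforate.

How much drug would you use? Ten nanomolar sounds generous, at around ten times the growth EC50. But stopping growth tells you nothing about emptying a cell. Even aldolase can mislead you, because it may leave while your synthetase lingers, and you would credit that leftover to the apicoplast.

So rely on one micromolar, with zero and 100 nanomolar beside it. Treat synchronized, 30 to 34 hour trophozoites for two hours in normal-sodium medium. Add saponin straight in to 0.05%, choosing a lot that releases aldolase only after drug treatment. Wash twice in PBS and blot equal parasite equivalents. Divide GFP by the membrane marker EXP2, then by the untreated ratio.

Should aldolase persist, question your staging and saponin first. Confirm that a soluble apicoplast marker stays. And because this dose rests on just one enzyme, if retention is still dropping, find a plateau before giving your committee a percentage.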